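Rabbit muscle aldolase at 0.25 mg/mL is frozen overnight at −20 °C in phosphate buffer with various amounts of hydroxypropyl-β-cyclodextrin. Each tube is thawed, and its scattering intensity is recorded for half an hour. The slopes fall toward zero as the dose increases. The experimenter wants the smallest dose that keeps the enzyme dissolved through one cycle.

In a dilute sample, intensity is approximately I = Σ cᵢsᵢ, where cᵢ is the mass concentration of each species and sᵢ is its scattering per unit mass. Large aggregates have far greater s than native enzyme, so once they are abundant, I ≈ c·f·s, where c is total protein and f is the aggregated fraction.

Freezing sets the starting f before observation begins. If neither f nor particle size changes afterward, dI/dt = 0 whether f is tiny or nearly one. A zero slope thus cannot establish even partial rescue.

Finding f requires a signal proportional to dissolved mass. Ultracentrifuge briefly to remove the aggregates, and the supernatant absorbance is A = A₀(1 − f), where A₀ is the never-frozen value. Hence f = 1 − A/A₀.

Measure this from well below 1 mM to tens or hundreds of millimolar, and select the first dose at which f vanishes. Nothing ties that dose to the one that stops growth. It may be low, or tens of times higher. Folding and activity require separate checks.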